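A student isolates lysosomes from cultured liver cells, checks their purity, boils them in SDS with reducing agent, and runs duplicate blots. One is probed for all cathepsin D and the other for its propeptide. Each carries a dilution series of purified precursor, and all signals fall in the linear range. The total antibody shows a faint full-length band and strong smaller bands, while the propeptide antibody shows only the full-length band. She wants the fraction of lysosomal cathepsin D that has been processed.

Let P be the amount of precursor and C the amount of processed protein. After calibration against the standard, the total antibody, summed over its bands, reports T = P + C, provided the forms transfer comparably.

The propeptide antibody reports R = aP, where a is the accessibility of its epitope relative to the standard. Subtracting gives T − R = C + (1 − a)P. The difference therefore includes any precursor the antibody cannot reach.

In fixed cells, conformation or a bound partner can push a toward zero in a particular compartment. The difference can then be large even when C is zero, which is why an imaging experiment would need control cells without detectable processed protein.

These lysosomes were boiled in SDS and reduced before either antibody was applied. Partners have been stripped away, and sample and standard are equally unfolded, so a is effectively 1. The extra term vanishes, leaving C = T − R.

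She can calculate the processed fraction in the ordinary way, as (T − R) / T. The smaller bands independently show that cleavage has occurred.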